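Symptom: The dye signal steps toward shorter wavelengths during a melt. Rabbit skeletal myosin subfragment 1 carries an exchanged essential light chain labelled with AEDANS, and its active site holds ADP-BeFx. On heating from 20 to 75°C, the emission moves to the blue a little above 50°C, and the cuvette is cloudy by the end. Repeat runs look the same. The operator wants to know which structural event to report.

The dye sits on a subunit that can come off. AEDANS can emit a few nanometres further to the blue on free light chain than on bound light chain, so release alone can give this symptom. Cloudiness does not prove that the dye was buried in aggregates.

1. Record unheated spectra of the free labelled chain and the complex in the same buffer. This is the deciding check, because it shows what release should look like. Evidence for the direction is limited, so use your own preparation. If the spectra match, release alone cannot explain the step.
2. Excite at 365 nm and calculate L = I450/I535 throughout the melt. Normalize it from 0 to 1 and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] for midpoint T0.5 and width d.
3. Heat the free chain alone. A flat trace suggests that the step requires the complex.
4. Compare labels near and far from the interface. Similar transitions favour wholesale unfolding or release over loss of one contact.
5. Repeat with an equal mass of αB-crystallin. If clouding is delayed but the step stays put, aggregation is an unlikely cause.
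6. Withdraw aliquots during heating, cool them, spin at 140,000 g for 20 minutes and run the supernatants on a gel. Look for light chain remaining after the heavy chain pellets. Recovering only about half is compatible with release, since aggregates may trap some.
7. Locate the domain transitions by calorimetry and tryptophan fluorescence (I320/I365), using 1°C/min throughout because denaturation is irreversible. Omit the crystallin, which contains tryptophan. With ADP-BeFx, expect the dye step near the first calorimetric transition, several degrees below motor-domain melting.

If the checks agree, report probable light-chain dissociation accompanying regulatory-domain unfolding. They do not establish which comes first.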